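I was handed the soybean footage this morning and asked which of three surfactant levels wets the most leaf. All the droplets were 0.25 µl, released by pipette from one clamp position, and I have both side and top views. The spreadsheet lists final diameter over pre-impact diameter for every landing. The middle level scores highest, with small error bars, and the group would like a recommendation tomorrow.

Before I trust that order, what went into the denominator? Pipetted surfactant droplets can carry bubbles, and the strongest mixture may carry most. It would then look bigger in flight and score lower even while wetting more leaf. Small error bars wouldn't reveal that. I'll measure settled areas from the top views at one shared time and base my recommendation on those. If the group wants ratios, I'll divide √(4A/π), where A is area, by the volume-derived diameter, (6V/π)^(1/3) = 0.782 mm. Bubbles are only a possibility until I've checked the side views.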